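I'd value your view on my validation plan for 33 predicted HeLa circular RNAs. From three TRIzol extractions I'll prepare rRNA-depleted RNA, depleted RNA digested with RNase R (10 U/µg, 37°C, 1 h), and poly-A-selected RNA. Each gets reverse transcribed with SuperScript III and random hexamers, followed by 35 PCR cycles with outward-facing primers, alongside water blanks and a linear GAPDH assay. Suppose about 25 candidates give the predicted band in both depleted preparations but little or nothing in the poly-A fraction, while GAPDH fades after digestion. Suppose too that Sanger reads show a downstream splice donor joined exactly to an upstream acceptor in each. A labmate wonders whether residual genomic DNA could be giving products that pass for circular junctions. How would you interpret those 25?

I'd start with what genomic DNA would have to do. Outward-facing primers point away from each other on an ordinary locus. Mispriming or a tandem duplication could give a product, but a genomic breakpoint would almost always include intronic sequence. Exact donor-to-acceptor joins at 25 loci point to splicing, so DNA is an implausible explanation even though it survives RNase R.

Could the templates be linear RNAs with scrambled exons, from trans-splicing or duplicated exons? Those should generally be polyadenylated and digested by RNase R. Your candidates do the opposite, while fading GAPDH shows that digestion worked. Template switching by reverse transcriptase fits poorly too, since it should also occur in the poly-A fraction and would rarely land precisely on splice sites. Thirty-five cycles could reveal a little surviving linear RNA, but would reveal it in the poly-A sample as well.

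I'd interpret the 25 as validated circular RNAs, given their exact back-splice junctions, RNase R resistance and poly-A depletion together. The endpoint bands don't establish abundance or complete internal structure, and the other eight remain unconfirmed.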